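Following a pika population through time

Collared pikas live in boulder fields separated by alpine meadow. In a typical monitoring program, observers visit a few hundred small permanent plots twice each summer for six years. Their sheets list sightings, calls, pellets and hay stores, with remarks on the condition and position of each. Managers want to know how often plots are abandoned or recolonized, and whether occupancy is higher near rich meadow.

Treating any sign as proof of presence tends to exaggerate both occupancy and turnover. One misplaced call at a vacant plot can look like a colonization followed by an extinction. Merely separating the signs changes little, and discarding pellets sacrifices what is often the most detectable sign. The important step is to allow each sign its own errors.

First, grade individual observations by fixed rules. Confident sightings and fresh pellets bound by mucus are unambiguous. Other fresh pellets, hay alone and calls are ambiguous. Notice that droppings can confirm residence where hearing the animal cannot. Score old sign, and calls not clearly inside the plot, as zero.

Next, keep a binary record for each sign and grade at every visit, and fit by MCMC

y_s ~ Bernoulli(z·p_s + (1−z)·f_s).

Here z is the plot's occupancy that summer, modeled on meadow quality, while p_s and f_s are true and false detection probabilities. Fix f_s at zero for unambiguous records. The plots they confirm make the two rates distinguishable.

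The model assumes that confirmations are never wrong and that signs are independent given occupancy. Its accuracy against known occupancy is unproven, so check each sign's fit, and compare refits with stricter grading and with every f_s at zero.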